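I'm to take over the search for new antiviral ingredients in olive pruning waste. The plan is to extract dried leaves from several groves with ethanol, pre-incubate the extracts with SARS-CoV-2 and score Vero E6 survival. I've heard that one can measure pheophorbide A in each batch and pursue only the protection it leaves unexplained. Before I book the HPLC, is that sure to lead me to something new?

No. It's a usable way to choose, but it hasn't been shown to outperform picking the most protective batch, and leftover activity might just be a related pigment. Still, I have reason to look. This remnant of chlorophyll turns up widely in leaf extracts, and a trace could be all that makes my best batch work.

Since other labs don't all agree, I need to see what it does here. I'll measure it at 650 nm in the leading batches and try the pure compound over that range. It's a photosensitizer, so everything gets the same lighting, apart from one plate that I'll shield throughout. Weaker protection there means setting a fixed lighting routine. No activity with normal handling means I can simply rank the batches.

If it does protect, I'll pool three independent titrations into a curve. Each batch's dose times its pigment fraction then tells me where to read the expected protection. I'll stick to non-toxic doses with predictions comfortably short of the ceiling.

I'll book the HPLC and, if the pigment is active, start with batches above 80% whose significant surplus holds up a second time.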